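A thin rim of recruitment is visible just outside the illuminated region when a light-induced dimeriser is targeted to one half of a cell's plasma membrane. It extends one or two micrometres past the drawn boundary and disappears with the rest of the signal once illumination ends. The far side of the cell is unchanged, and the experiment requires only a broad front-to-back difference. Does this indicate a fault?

No, a rim of one or two micrometres is expected. The activated membrane anchor diffuses a short distance before switching off, carrying its partner with it, and a little light also spreads beyond the drawn boundary. The unchanged far side and full reversal show that you have the front-to-back difference you need.

Carry on with the same settings. When quantifying, leave out a strip about three micrometres wide on each side of the boundary, using the same rule for every cell.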